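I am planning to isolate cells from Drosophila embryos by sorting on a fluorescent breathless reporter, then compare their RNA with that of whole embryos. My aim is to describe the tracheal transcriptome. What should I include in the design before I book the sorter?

Sorting on the direct btl reporter gives mixed RNA: trachealess only roughly doubles, and transcripts from beyond trachea and midline persist. A midline control is therefore insufficient.

Whichever construct you use, pilot it in replicate, gating against reporter-free cells. Compare trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm markers by qPCR before and after sorting. All must start readily detectable. Tracheal markers should climb steeply and the rest, midline excepted, almost disappear. Failing that, test whether a more specific label, tighter gate and clump exclusion help. Profile only a passing sort, controlling for midline.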